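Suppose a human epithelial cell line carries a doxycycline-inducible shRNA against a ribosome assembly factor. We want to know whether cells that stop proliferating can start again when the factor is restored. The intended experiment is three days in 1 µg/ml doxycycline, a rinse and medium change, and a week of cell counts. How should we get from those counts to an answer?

Regrowth requires two things: the knockdown must end, and some cells must remain able to divide. Flat counts cannot tell us which requirement failed. It follows that we must measure the target's return separately from growth.

Next, the pulse need only produce full arrest, and a customary dose can far exceed that requirement. A trypanosome VSG RNAi line arrests completely at 300 pg/ml doxycycline and regrows after a 12-hour pulse and wash. Human cells may need quite different amounts, and whether less drug helps them recover is something our own comparison must show.

So run threefold dilutions from 1 µg/ml to below 0.3 ng/ml, with an untreated control, in paired wells. Wash one well of each pair on day three, then follow counts and target mRNA for the week.

Finally, a few survivors can repopulate a well, so compare colony formation with washed, uninduced cells and reinduce any regrowth to check for resistance. We will adopt the lowest dose that keeps unwashed wells fully arrested, and judge reversibility once the target is back.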